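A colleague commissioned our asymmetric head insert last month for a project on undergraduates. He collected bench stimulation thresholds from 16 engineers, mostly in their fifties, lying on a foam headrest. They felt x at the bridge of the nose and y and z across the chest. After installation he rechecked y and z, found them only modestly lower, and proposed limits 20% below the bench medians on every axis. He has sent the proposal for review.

The x limit should wait for direct measurement. On the face-stimulating axis, the scanner threshold can drop about twice as far as on the others, which could more than consume his margin.

His setup invites that outcome. Foam leaves depth unverified, and since the shoulders prevent overinsertion, errors probably run outward. Each centimeter may add around 20 mT/m on x. Age also raises x most, so recalling the same engineers would preserve a bias.

He should test 20–30 people of undergraduate age in the project's RF coil, as deep as it will ever be used, reading the glabella-to-isocenter distance from localizers. At several rise times, he should step x up to first sensation and refine in small increments. A logistic fit including age and offset, with nonresponders retained, will give the median at full depth. The margin belongs below that value.

The sizes quoted here are known from just one design. Repeating the ramps 2 and 4 cm footward will show how much position matters in ours.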